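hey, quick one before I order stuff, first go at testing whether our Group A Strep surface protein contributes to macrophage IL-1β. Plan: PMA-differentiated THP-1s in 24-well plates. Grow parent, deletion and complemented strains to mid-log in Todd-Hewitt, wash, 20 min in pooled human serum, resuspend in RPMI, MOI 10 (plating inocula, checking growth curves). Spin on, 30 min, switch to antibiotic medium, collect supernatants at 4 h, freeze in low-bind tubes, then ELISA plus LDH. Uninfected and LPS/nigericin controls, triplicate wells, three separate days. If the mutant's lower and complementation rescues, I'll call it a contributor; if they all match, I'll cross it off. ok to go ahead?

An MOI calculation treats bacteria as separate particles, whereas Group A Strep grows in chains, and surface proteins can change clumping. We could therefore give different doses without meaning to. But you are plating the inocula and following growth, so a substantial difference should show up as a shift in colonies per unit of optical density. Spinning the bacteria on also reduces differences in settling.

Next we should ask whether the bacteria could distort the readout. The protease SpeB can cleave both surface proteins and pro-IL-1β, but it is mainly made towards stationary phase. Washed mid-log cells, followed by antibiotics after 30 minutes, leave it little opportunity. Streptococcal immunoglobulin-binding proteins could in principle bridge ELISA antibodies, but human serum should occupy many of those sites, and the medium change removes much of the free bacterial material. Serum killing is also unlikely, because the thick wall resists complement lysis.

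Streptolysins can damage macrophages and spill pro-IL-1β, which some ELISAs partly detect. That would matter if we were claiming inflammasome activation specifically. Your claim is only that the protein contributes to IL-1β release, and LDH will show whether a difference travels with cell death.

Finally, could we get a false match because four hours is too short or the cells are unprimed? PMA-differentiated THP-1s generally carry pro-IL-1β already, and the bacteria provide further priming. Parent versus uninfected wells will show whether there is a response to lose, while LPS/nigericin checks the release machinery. Even with a good response, though, does equal MOI mean equal numbers inside the cells? You are deleting a surface protein and then coating that surface with serum, so the mutant could be opsonized and ingested differently. If ingested bacteria drive release, twice the uptake could hide half the activity per bacterium. Lower uptake could instead exaggerate a deficit. Neither plated inocula nor complementation would expose this. Labs differ on whether IL-1β follows Strep uptake, so check it in your cells.

Go ahead and order, with two additions. Run all three strains with and without serum, and measure uptake in parallel wells by washing, lysing and plating after about an hour of antibiotics confirmed to kill outside bacteria. If loads differ, adjust the inocula and compare IL-1β at matched intracellular loads before calling the protein in or out.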